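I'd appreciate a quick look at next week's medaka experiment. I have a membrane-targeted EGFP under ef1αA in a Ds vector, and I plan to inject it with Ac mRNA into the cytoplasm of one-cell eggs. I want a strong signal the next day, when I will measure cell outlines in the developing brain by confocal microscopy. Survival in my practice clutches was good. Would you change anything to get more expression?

Keep your cytoplasmic injections. I would send this mixture into the yolk if you were grinding up entire eggs at one day, because ef1αA then yields around three to four times the activity, and it doesn't matter where the protein was made. You are imaging brain cells, so only expression inside the embryo helps you. DNA left in the yolk would seldom get there, and you would lose more eggs. Aim for the cell as planned, incubate at 28°C, and mount healthy embryos with clearly labeled membranes in the head.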